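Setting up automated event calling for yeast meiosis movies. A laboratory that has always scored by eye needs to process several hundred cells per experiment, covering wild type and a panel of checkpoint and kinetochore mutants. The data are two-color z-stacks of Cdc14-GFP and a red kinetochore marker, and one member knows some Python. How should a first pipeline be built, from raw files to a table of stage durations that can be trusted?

Build a simple rule-based Python pipeline with human review, but choose the anaphase I marker first. Cdc14 release works in wild type and mad3Δ. In mad1Δ and mad2Δ it often precedes kinetochore splitting at metaphase I, giving falsely short or negative durations. If your panel includes these, score abrupt loss of bulk Rec8-GFP in separate strains throughout. For existing movies, use sustained poleward separation, validated against Rec8 in each genotype because mutants may distort the red signal.

Have two people score about 50 cells, including mutants, using written event definitions. Tune on half and reserve the rest for validation.

Read raw files and timestamps with BioIO, correct drift, segment with Cellpose (on brightfield if available, otherwise cellular background fluorescence) and track by mask overlap. Maximum projections are adequate to start, but count kinetochore clusters in 3D.

For each cell, measure the coefficient of variation of GFP intensity, which falls when Cdc14 leaves the nucleolus. Call each release when this crosses a threshold relative to that cell's baseline for two frames, or one if sampling is slower than about five minutes. Independently call kinetochore reclustering (prophase exit) and splitting (metaphase I entry). Flag but keep reversed events, since they may be the phenotype.

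Export one row per cell with strain, experiment, event times, durations and flags. Report reclustering to splitting separately from metaphase I, since mad2Δ lengthens the first and shortens the second. Keep arrested and lost cells as censored observations, because dropping them hides delays.

Review flagged cells and a random tenth of the rest in napari, blind to genotype. Aim for agreement as good as that between your scorers, with no bias by strain, then freeze the settings. If the rules prove unreliable, clicking events on automatically cropped cells still saves most of the labor.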